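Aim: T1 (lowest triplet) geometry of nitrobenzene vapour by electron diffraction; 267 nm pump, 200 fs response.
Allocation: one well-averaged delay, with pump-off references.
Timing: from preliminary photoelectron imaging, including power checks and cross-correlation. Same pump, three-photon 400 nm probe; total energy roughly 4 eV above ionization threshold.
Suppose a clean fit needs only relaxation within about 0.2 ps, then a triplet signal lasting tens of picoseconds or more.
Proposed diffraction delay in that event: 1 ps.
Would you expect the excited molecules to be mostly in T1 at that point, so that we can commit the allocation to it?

Photoelectron imaging registers the energies and directions of ejected electrons. Your fit would show that these stop changing appreciably after about 0.2 ps, whereas you want it to mean that the population has arrived in T1. Getting there requires that the probe sees the relevant molecules, that the lasting signal is triplet, and that passage from a higher triplet into T1 would visibly change it.

The power checks support the photon count, and the cross-correlation establishes the time resolution. Your 9.3 eV probe should also reach T1, so insufficient energy is not the main concern, although molecules returning to the ground state could be largely invisible. Rapid intersystem crossing is reasonable for nitrobenzene, and I am content to grant the triplet assignment.

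The last requirement is the one you haven't shown. An electron's energy depends on the gap between the neutral state and whichever cation state it ionizes into. Nitrobenzene has several low triplets with an electron in much the same π* orbital and a hole in different oxygen lone-pair or π orbitals. Removing that electron tends to leave the cation with the corresponding hole, and your 4 eV of excess energy opens several such channels. A higher triplet going to a higher cation state can therefore give nearly the same electron energy as T1 going to a lower one. Vibrational broadening and intermediate resonances in the three-photon step can blur the distinction further, and the angular distributions need not rescue it.

You could thus obtain the same clean fit whether T1 fills within 0.2 ps or over many picoseconds. Prompt arrival is possible, but if it is slower, diffraction at 1 ps would average different nitro-group geometries, and one delay would give little means of separating them. Pump-off subtraction would not help, while guessing a later delay risks triplet decay.

I would not commit to 1 ps on this evidence. First calculate the ionization spectra of the candidate triplets at vibrationally hot geometries and compare them with your data. If they are distinguishable and show T1 dominating at 1 ps, proceed. Otherwise, hold the allocation until a state-sensitive measurement locates the T1 population maximum.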